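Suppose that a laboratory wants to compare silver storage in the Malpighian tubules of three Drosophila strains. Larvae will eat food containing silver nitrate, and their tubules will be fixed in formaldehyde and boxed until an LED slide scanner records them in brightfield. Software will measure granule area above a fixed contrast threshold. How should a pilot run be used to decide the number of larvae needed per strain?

The sample size will rest on a threshold that treats visibility as a measure of material. Where light alters a deposit's colour, such a threshold also measures how the specimen was handled. Unexposed deposits may fall below it, and unevenly exposed ones add scatter.

This is a concern for silver, because its inclusions in fixed garland nephrocytes can remain yellowish until UV browns them permanently. Boxed tubules on an LED scanner would receive little UV. If they respond similarly, the pilot would understate granule area and could call for extra larvae to detect a difference that poor contrast was concealing.

The exposure must therefore be settled before the pilot. In garland cells, about 10 seconds of mercury-lamp light through a DAPI filter suffices. For tubules, photograph a spare preparation before exposure and at 5, 10, 20 and 40 cumulative seconds, alongside a silver-free control. If the granules are already dark, expect little gain. If they darken only in fed larvae, give every region to be scanned the shortest dose that reaches the plateau. Then set the threshold, run the pilot, and calculate the sample size from the variation among those equally treated larvae.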